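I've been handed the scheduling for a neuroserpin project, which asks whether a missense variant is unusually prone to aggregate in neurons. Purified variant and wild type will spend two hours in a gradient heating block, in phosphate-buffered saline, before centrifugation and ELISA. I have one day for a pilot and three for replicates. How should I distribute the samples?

The whole timetable rests on a test far gentler in its surroundings than the place we care about. Take away the circumstance that brings a difference out, and the difference gets underestimated. An Aspergillus mutant missing a sugar-transferring enzyme looks like its parent in minimal medium but differs in complex broth, probably because the parent expresses the gene only there.

Saline might flatten my comparison too, since it has none of a neuron's macromolecular crowding. I could spend four days wrongly clearing this variant.

In another serpin, C1-inhibitor, a substitution can be invisible in buffer yet destabilising in 30% Ficoll, probably a crowding effect. Whether neuroserpin follows suit needs testing, so I'll schedule four combinations: each protein at 250 μg/ml, with and without 30% Ficoll. Day one covers 37–70°C. Each later day carries all four together, at 2°C steps around their transitions, with matched 4°C controls. Then I'll compare the variant's midpoint deficit between media.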